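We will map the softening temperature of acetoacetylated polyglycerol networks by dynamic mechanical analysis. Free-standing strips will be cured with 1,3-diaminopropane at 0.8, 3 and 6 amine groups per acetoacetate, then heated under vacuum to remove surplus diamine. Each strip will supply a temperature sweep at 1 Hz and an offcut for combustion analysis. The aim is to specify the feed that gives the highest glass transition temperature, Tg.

The feed series needs more points near stoichiometry, because the present three could miss the maximum entirely. A rise followed by a plateau would require stripping to convert pendant amines into crosslinks by transamination. However, diaminopropane bound at one end can apparently attack its own enamine. The resulting cyclic aminal occupies an acetoacetate, joins no chains and survives hot vacuum, even in thin strips. We therefore expect Tg to fall at high feed, whichever instrument measures it.

1. We will calculate the possible ring size as n + 3, where n counts the spacer atoms between the nitrogens. Here it is a favorable six.
2. We will add feeds of 1.0, 1.2, 1.5, 2.0 and 2.5, and repeat the series with a long ether diamine, which should plateau.
3. We will collect infrared spectra before and after stripping. Enamine absorbs near 1649 and 1597 cm⁻¹. An ester band returning at 1739 cm⁻¹ with a band near 1238 cm⁻¹ will suggest aminal, whereas unreacted acetoacetate should also show its ketone at 1714 cm⁻¹.
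4. We will define Tg by the loss modulus peak throughout and report the transition width, which may be large.
5. We will judge crosslinking by rubbery modulus. Combustion analysis can look stoichiometric in a poorly connected network because it also counts nitrogen in rings.
6. If bond exchange needs confirming, we will use fast scanning calorimetry, cooling at 0.005–0.1 K/s and heating at 50–1000 K/s, to seek a second endotherm above Tg. For heating rate β and event temperature T in kelvin, ln(β/T²) against 1/T has slope −Ea/R, which gives the activation energy Ea.

The provisional specification is 1.0–1.2 amines per acetoacetate. Evidence for the aminal is indirect and the window is approximate, so our own Tg and modulus curves will set the final value.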